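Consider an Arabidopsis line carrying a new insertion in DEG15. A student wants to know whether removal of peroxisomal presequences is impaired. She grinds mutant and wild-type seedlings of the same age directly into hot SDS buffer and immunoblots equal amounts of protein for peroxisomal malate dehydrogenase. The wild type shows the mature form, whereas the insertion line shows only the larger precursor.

Malate dehydrogenase can mislead when its precursor is incubated with enzyme in vitro, because general proteolysis also produces the mature form. Such assays require thiolase and citrate synthase precursors to establish specificity. Here, however, cleavage took place in living seedlings, where it depends on DEG15, and extraction denatured the proteins immediately.

The blot can therefore be read in the ordinary way. Divide the mature signal by the sum of mature and precursor signals in each lane, and compare genotypes across biological replicates. The student can conclude that processing is impaired in this line.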